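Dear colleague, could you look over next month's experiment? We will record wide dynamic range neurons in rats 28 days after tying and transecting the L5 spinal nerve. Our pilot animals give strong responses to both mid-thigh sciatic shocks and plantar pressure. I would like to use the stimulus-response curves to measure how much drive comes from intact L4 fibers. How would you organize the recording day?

Above all, cut L5 again at the original injury, together with any regrowth, just before collecting the curves you intend to call spared. Its axons can detour around the tie, conducting from the sciatic by two weeks and reaching the foot by three to four. By day 28, both your stimuli may recruit them.

I would run the day in this order.

1. Expose the ligature under the dissecting microscope and search its ventral side. Young regrowth is almost transparent and can pass a perfectly sound knot.

2. Collect an initial set of curves.

3. Free the stump, divide it and every bridging strand, and repeat the curves.

4. Finish by cutting the L5 dorsal root centrally and teasing most of it into 30–50 µm filaments. Sciatic shocks should activate none. If any respond, your second curves may still include L5 input.

Show both sets, because re-cutting also removes most spontaneous L5 discharge, which could shift the neurons' excitability. Describe the pilot data as possibly mixed, since regrowth may vary with surgical technique and yours is untested.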